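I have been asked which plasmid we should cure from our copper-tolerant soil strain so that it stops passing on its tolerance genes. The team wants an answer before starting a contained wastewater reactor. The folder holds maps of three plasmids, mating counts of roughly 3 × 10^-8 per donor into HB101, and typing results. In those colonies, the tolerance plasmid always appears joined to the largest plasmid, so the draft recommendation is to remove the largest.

What catches my eye is that very low frequency, measured in just one recipient. Another strain, even another recA⁻ E. coli, might reveal the genes hopping onto the third plasmid, a route this curing would leave open. More HB101 colonies cannot exclude that. Findings on recipient effects conflict, so I need to check ours. I'll mate the same donor cultures with three lineages and type 25 colonies apiece. Then I'll transform each product into one plasmid-free host and re-mate into shared and original recipients. A leap in frequency would suggest that a rarely formed product spreads readily afterward.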